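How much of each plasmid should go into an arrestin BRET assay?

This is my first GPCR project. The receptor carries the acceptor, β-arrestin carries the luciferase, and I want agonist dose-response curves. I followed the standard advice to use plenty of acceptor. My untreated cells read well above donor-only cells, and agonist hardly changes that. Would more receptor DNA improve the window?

It could make things worse. A constitutively active receptor in excess binds arrestin without agonist, which can erase your window. Go downward over three orders of magnitude, since a narrow series may never leave the plateau. In six-well plates, try 1 to 1,000 ng of receptor with arrestin fixed at 100 ng, topping up with empty vector. Compare vehicle, saturating agonist and inverse agonist throughout. Wherever only the inverse agonist moves a high baseline, you have too much receptor. Pick the amount where agonist reliably raises BRET most, and recheck for each new construct.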